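Does a fluorescent band prove that a probe has reacted with its target? In serum-grown cells, some probes for cathepsin proteases also label albumin, even with their reactive group disabled. Nobody knows why this association survives a denaturing gel, but counting the whole lane exaggerates protease activity.

A lane without probe cannot expose the error. Only a disabled reagent shows what the rest of the molecule contributes.

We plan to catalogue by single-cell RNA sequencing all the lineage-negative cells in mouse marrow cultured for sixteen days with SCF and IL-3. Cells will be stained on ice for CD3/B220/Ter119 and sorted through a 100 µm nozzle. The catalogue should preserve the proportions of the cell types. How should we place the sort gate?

Like the probe, an antibody can attach without using its specific site, and a fluorescence-minus-one tube is as uninformative about this as the empty lane. The unintended partner here is the mast cell, which can make up a fifth of such cultures by now and binds antibodies nonspecifically. A gate drawn on that tube would discard dimly stained mast cells as lineage-positive, skewing the catalogue.

Our disabled reagents are isotype controls. Substitute one for each lineage antibody, at the same concentration and with the same fluorochrome, keeping any other stains. Pretreat both control and sample with Fc block and titrated heparin, which suppresses the binding. Put the gate above the control's dim population, and verify that true positives in fresh marrow still clear it.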